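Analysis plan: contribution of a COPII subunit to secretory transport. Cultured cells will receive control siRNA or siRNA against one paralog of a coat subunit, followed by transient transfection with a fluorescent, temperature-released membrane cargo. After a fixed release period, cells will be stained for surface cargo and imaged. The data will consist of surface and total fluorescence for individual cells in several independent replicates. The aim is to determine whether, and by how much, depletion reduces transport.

Keep the brightest cells and report transport separately by cargo expression, with high expressers as the primary comparison. The remaining paralog probably handles modest loads, so lost capacity should appear mainly under heavy load. Capping expression removes the informative cells, while pooling or averaging across matched bins dilutes them. For SEC23A, plan for a reduction of roughly a tenth at modest loads and nearly a third at high loads. These guides rest on thin evidence and may not carry over to other cells or cargoes.

1. Choose exposures that leave bright cells unsaturated, and titrate the surface antibody. Do not cut off cells at a surface plateau, since export may become limiting there.
2. Include every healthy, cargo-positive cell, even if it lacks surface signal. Define transport as background-corrected surface signal divided by background-corrected total fluorescence.
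3. Fix class boundaries before comparing conditions. As no cutoff is established, call the top fifth of each replicate's control distribution high and divide the remainder into low and medium. Use those boundaries for all conditions in that replicate.
4. Collect at least 50 to 100 cells per class, condition and replicate. If bright cells are scarce, image more fields or raise expression before accepting a negative result.
5. For each class and replicate, calculate R = median knockdown transport / median control transport. Report inhibition as 100 × (1 − R) for every class.
6. Test log R against zero across replicates. Test load dependence in the same way, using each replicate's log R(high) − log R(low).
7. Plot transport against expression to see whether the curves diverge with load. Repeat the analysis with other cutoffs, and verify that expression within each class is similar between conditions.
8. Deplete both paralogs as a positive control, which should inhibit transport even at ordinary loads.

The report will describe compensation as an inference and will not treat a defect at high load as proof of one for endogenous cargo.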